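A microbiologist naturally takes the clumps in a flow chamber to be attached, since medium has been running over them throughout growth. Gentle flow, however, leaves settled cells behind, and a mutant that barely adheres can seem to build biofilm. A routine precaution need not remove everything that merely rests against the object being measured.

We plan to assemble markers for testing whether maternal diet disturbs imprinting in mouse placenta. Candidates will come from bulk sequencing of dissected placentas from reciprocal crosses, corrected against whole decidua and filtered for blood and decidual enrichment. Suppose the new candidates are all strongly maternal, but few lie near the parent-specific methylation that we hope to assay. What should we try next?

These markers would be chosen from one tissue pulled off another, and whatever stays stuck contributes to the signal. The counterpart of the settled clumps is the film of maternal cells against invasive trophoblast. Decidual correction, like gentle flow, gives partial reassurance. It balances the genome as a whole, but probably misses genes concentrated in that film, which the reference dilutes. Some imprinting is independent of methylation, yet such a one-sided list suggests carryover. A diet that altered these maternal cells could then appear to alter imprinting.

A chamber can be flushed harder, but interwoven tissues cannot be trusted to rinse apart. The next experiment must identify the source, because reciprocal bias in unenriched genes leaves trophoblast allele use unknown. Hybridise probes to sections spanning the boundary, and disregard the bulk ratio of any gene expressed by bordering maternal cells. Admit a new marker to the panel only after demonstrating its bias in cultured trophoblast or genetically verified fetal cells.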